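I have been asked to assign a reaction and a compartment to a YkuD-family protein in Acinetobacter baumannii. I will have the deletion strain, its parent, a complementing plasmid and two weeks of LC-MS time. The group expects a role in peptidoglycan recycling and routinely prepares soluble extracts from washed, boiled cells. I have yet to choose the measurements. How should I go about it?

The easy choice would be to compare the soluble anhydromuropeptides. But those are debris from a larger structure, and debris reflects how the structure was built as well as what happened after demolition. A change at either stage can leave the same mixture.

In my case, a periplasmic L,D-transpeptidase makes tripeptide stems in the wall, and a cytoplasmic L,D-carboxypeptidase makes them after import. Deleting either favors anhydro-tetrapeptide. I could easily announce a carboxypeptidase that isn't one, and the plasmid would rescue the phenotype regardless.

So I need measurements on which the two disagree. I will include UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide in the method, since failed cytoplasmic trimming makes the first abundant and lowers the second. I will also save cells for sacculi and digest those with muramidase. Missing 3-3 links, tripeptide stems and glycine-exchanged stems would indicate the transpeptidase. Before booking the instrument, I will delete ampG in both strains to stop fragment import, then compare their cells and supernatants. An anhydro-tetrapeptide difference that vanishes will point to the cytoplasm, and one that survives will point to action before import.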